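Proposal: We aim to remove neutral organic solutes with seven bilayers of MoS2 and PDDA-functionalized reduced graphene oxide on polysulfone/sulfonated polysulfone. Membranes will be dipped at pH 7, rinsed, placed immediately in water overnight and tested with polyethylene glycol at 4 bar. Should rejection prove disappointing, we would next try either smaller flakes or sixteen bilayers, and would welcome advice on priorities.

Review: Both fallbacks assume that the layer you deposit is still there after a night in liquid. A weak attachment can give way between preparation and measurement, and the outcome is then explained by the wrong variable. When bacteria are perfused, some antibiotic-induced membrane bulges break free and persist, probably contributing to longer lifetimes for which an added treatment may get the credit.

In your case, never-dried coating can peel into the storage water. Solute would pass through uncovered support, and you would blame flake size or thickness. Sixteen bilayers could make things worse, as delamination begins beyond roughly twelve.

I would first change the step before storage. After the final rinse, dry the membranes for 10 minutes at 60 °C, then immerse them. This prevents visible detachment, probably by seating the film more closely. Avoid thorough drying, which closes the support's pores; the brief treatment should leave about four fifths of your permeability. Compare dried and undried coupons for brown fragments, bare areas and rejection, and redesign the coating only if an intact one still leaks.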